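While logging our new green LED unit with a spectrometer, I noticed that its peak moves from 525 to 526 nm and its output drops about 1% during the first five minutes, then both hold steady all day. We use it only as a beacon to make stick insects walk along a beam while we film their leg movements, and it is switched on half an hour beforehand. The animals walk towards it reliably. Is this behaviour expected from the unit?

Yes, that is normal LED warm-up. As the junction heats, its band gap narrows slightly, moving the peak to a longer wavelength, and its efficiency falls a little. Both level off once the unit reaches a steady temperature, and 1 nm and 1% over five minutes are small changes.

Your half-hour warm-up covers that settling period comfortably, and a change this small wouldn't matter for a beacon anyway. Note 526 nm as the operating peak in your methods, along with the warm-up time, and carry on filming.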